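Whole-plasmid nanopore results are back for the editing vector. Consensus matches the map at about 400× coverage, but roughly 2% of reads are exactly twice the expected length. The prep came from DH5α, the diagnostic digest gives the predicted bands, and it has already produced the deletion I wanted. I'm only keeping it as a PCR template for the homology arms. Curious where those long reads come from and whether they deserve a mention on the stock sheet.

Those reads are almost certainly plasmid dimers, two copies joined head to tail by recombination. DH5α is recA deficient, which keeps multimers rare but doesn't eliminate them, and 2% is unremarkable. Occasionally, two molecules joined during library preparation or read consecutively also produce a double-length read.

Your plasmid is fine to use:

- A dimer gives the same fully digested fragments as a monomer, so your digest fits.
- It carries identical homology arms, so your PCR products will be the same.

There's no need to retransform or resequence. A mention on the stock sheet is optional, but "sequence verified, about 400×, about 2% probable dimer reads" would save the next person wondering about that peak or a faint high band on an uncut gel.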